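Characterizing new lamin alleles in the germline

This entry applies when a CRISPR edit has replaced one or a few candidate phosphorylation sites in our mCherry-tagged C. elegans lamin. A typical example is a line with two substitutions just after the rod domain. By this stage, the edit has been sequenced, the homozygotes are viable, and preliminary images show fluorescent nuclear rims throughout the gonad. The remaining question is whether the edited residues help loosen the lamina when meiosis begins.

Treat lamin distribution in unextracted gonads as a main result. Detergent alone can miss a partial defect, probably because the remaining phosphorylation permits extraction without supporting normal movement into the nuclear interior.

1. Prepare the new line, wild type, and the resistant eight-site mutant, each with and without extraction. Use identical tags so that differences reflect the edit.
2. Locate mitotic and crescent-shaped transition-zone nuclei in each unextracted gonad, so that it supplies its own reference.
3. Acquire single equatorial confocal planes, because projections blend rim and interior. Expose until the dim interior exceeds background, or the ratio will be unstable.
4. Calculate Q = (rim − background)/(interior − background) from each nucleus's mean intensities. Q falls as lamin moves inward.
5. Calculate D = mean transition-zone Q/mean mitotic Q for each gonad. Wild type should give less than 1.
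6. Compare D directly between genotypes, counting gonads as replicates because their nuclei are not independent. Set sample size from pilot variance, since the evidence comes from few mutants and provides no cutoff.
7. Extract the parallel samples in 0.5% Triton X-100 in PBS for five minutes. Fix in 2% formaldehyde for ten minutes, wash, and image within a day. Express meiotic rim intensity as a percentage of the same gonad's mitotic rim intensity.
8. Verify that wild type loses signal at entry and regains resistance by mid-pachytene, while the resistant control retains signal. This shows that extraction worked.
9. Read both results together. Raised D with resistance means strongly impaired loosening. Raised D with normal extraction means that the sites contribute, probably with others. If both are normal, report no detectable effect and try larger site combinations.
10. Seek corroboration in increased peripheral heterochromatin, or in abnormal diakinesis chromosomes when SUN-1 is also nonphosphorylatable, because viability cannot exclude a defect. Neither imaging assay measures stiffness or proves phosphorylation.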